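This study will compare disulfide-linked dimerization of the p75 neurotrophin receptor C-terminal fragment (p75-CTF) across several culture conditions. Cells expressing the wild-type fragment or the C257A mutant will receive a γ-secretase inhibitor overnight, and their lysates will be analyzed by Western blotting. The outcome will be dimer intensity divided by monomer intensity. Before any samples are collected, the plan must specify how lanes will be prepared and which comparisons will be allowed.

A hasty analysis would take a faint monomer band as evidence that nearly all the fragment is dimeric. When cell lysates are loaded without reductant, p75-CTF can form a heavy smear with little monomer, and that band need not reflect how much monomer the cells held. Because it is our denominator, sample preparation will be settled before quantification.

**Choice of buffer.** Reductant-free buffer will be retained if the lanes are clean. If they smear, we will start with 1% β-mercaptoethanol in the sample buffer, which appears to remove the smear while leaving Cys257-linked dimer.

**Qualification.** One dimer-containing wild-type lysate will be divided into equal aliquots at 0% and 1% final β-mercaptoethanol. These will receive identical heating and run on the same gel, separated to limit the effect of reductant diffusion. The condition will be accepted if smearing decreases and the dimer band near 50 kDa is no weaker. Study samples will be committed to it only after that check.

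**Controls.** The C257A mutant, which gives no dimer band, will be prepared exactly like the wild type. Reduced reference samples will receive 5% β-mercaptoethanol and be loaded at a distance from the others.

**Quantification.** Dimer signal will be divided by monomer signal within each lane. Comparisons will be restricted to samples with identical preparation, including buffer, reductant concentration and heating. Values obtained at 0% will never be pooled with values obtained at 1%.

**Interpretation.** Any monomer gained at 1% might have been released from aggregates, in which case reductant-free lanes understate it. It might instead come from broken dimers or broken links to other proteins, in which case 1% lanes overstate it. Neither preparation will therefore be used to state the proportion of dimer in cells. We will report relative differences between culture conditions, with the final reductant concentration in each figure legend.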